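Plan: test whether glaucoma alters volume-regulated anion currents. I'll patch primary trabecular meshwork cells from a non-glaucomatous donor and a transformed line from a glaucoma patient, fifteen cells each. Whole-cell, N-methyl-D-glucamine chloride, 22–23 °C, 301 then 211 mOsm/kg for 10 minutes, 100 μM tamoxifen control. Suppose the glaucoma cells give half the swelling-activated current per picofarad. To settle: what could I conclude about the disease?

Let's draw two columns and list what differs between them. On the left we have primary cells from one person without glaucoma. On the right we have transformed cells from another person with glaucoma. Diagnosis, transformation and donor all change together, so the recordings cannot tell us which one matters.

Could transformation alone give us a twofold difference? It quite plausibly could. It changes proliferation, cell size, the cytoskeleton and gene expression, and volume-regulated anion currents vary with cell cycle state and with how cells swell. Dividing by capacitance corrects for membrane area, but not for channel density or ease of activation. We can't even assume the direction of that effect, so it could be creating a disease difference or hiding one.

Now let's count our samples. Fifteen cells tell us about variation within a culture, but for glaucoma we have one donor per group. Donor age, medication, passage history and clonal selection could together easily produce a difference this large. Patching more cells would only measure that same confounded difference more precisely.

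The recording conditions are reasonable. N-methyl-D-glucamine chloride suppresses cation currents, and a 30% drop in osmolality is a good stimulus. Tamoxifen block supports the identity of the current, but says nothing about why its size differs.

We could therefore conclude that this transformed line has half the swelling-activated current density of this primary culture under these conditions, but we could not attribute that to glaucoma. To test the disease, we should compare primary cells from several glaucomatous and several control donors, matched for age, passage and culture conditions, with the donor as the unit of analysis. An identically transformed control line would be a useful interim improvement, although it would still leave us comparing just two lines.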